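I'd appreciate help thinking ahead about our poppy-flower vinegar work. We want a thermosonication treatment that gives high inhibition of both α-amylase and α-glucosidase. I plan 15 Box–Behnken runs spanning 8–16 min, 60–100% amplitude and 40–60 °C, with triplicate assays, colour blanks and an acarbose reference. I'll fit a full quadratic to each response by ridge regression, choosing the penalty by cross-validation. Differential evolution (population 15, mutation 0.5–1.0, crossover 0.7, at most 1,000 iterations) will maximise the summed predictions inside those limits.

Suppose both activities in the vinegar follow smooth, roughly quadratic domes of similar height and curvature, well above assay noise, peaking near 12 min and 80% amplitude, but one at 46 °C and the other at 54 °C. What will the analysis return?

The two peaks lie 8 °C apart, so summing the predictions forces a compromise. That could mislead if one response dominated the sum, or if narrow peaks left a trough between them. Here, the domes have similar height and curvature, and two downward-curving quadratics add to a single dome whose summit lies about midway between theirs.

The analysis should therefore return roughly 12 min, 80% amplitude and 50 °C, with both activities a little below their own maxima. Because the loss grows with the square of the distance, being 4 °C from a peak costs only about 16% of the drop you would see 10 °C from it.

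Your 15 runs support the ten-coefficient quadratic, and with signal well above noise, cross-validation should choose a light penalty that barely moves the summit. Differential evolution should converge well before 1,000 iterations on such a simple surface. The optimum also sits at your design centre, so the replicated centre runs will give you direct measurements of both activities at essentially the recommended treatment.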